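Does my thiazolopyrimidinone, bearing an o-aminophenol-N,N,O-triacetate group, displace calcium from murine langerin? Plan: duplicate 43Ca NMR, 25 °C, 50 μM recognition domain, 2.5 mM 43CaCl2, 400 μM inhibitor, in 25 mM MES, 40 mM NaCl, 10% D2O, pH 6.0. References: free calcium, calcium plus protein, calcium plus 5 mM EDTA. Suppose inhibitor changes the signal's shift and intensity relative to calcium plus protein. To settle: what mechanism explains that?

The likeliest explanation is that the inhibitor chelates calcium directly in solution. The change would not establish displacement from langerin.

The o-aminophenol-N,N,O-triacetate group is APTRA, a calcium chelator with a dissociation constant of roughly tens of micromolar near neutral pH. Binding will be somewhat weaker at pH 6.0, but 2.5 mM calcium should still nearly saturate it. The inhibitor could therefore bind up to 400 μM calcium, or 16% of the total. With one site per domain, the protein holds at most 50 μM, or 2%.

The inhibitor complex would thus contain about eight times as much calcium as the protein could release. Because 43Ca is quadrupolar, the small protein-bound fraction can still broaden the signal appreciably, but chelation also changes shift, linewidth and apparent intensity. The two contributions cannot be separated with these references. EDTA shows what a different chelate looks like, and resemblance to it would not demonstrate any action on the protein.

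Add a sample containing 2.5 mM calcium and 400 μM inhibitor without protein, at matched pH and solvent content, and ideally titrate the inhibitor with and without langerin. Similar spectra would be consistent with chelation alone, while loss of the protein's additional broadening would suggest displacement. Confirm that by protein-observed 1H-15N NMR against calcium-bound and calcium-free references. About 2.1 mM calcium remains free, so sequestration alone should do little to empty the protein's site.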